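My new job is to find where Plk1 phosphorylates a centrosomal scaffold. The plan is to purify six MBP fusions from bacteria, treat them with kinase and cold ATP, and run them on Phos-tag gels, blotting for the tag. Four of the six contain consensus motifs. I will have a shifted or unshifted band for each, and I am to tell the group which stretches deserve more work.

Most people would start by crossing off every fusion that doesn't shift. But a bacterial fragment can be negative even when a shorter piece of it is an efficient substrate. That is established only for one fragment pair, from a kinesin treated with Aurora B, so I need to test it for Plk1 and my scaffold.

Whenever a fusion with motifs stays put, I'll subclone a smaller stretch, letting the motifs set its ends. Parent and subclone will be assayed together in matched amounts. I also need a known substrate that shifts on these gels, inactive kinase, MBP alone and a reaction without substrate. A dramatic shift elsewhere won't excuse me from this, because it says nothing about whether the quiet region matters.

Two shifted bands would mean keeping the region and doubting my first assay. Two unshifted bands, with the known substrate working, would move it down my list but not off it. If only the subclone shifts, I'll find the residue by alanine substitution and report it as a candidate awaiting evidence in native scaffold.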